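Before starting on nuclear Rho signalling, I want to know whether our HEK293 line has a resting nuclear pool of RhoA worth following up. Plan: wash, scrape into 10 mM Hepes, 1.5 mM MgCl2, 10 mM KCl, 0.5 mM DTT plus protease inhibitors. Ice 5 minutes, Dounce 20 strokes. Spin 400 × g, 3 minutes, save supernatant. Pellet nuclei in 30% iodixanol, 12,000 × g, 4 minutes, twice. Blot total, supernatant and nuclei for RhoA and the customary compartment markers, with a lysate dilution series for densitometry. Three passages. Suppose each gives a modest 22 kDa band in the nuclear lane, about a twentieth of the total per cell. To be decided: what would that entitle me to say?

The obvious reading is that about 5% of resting RhoA is nuclear. With the other 95% elsewhere, could carry-over supply that band?

Most RhoA is soluble and bound to RhoGDI, so I would need to retain about a twentieth of the cytosol. Even leaving 5% of the liquid behind at each of three spins would retain far less. If membranes hold roughly 10 to 20% of the RhoA, a quarter to a half of them would have to follow the nuclei. But most plasma membrane fragments and endosomes stay up at 400 × g, and they are lighter than 30% iodixanol (about 1.16 g/mL), as are unbroken cells. Two rounds select strongly against all of them. Contamination on the required scale would also be obvious when I read the cytosolic and membrane markers against the dilution series.

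With the markers partitioning as expected, the reading holds. I can say that a small, reproducible pool of RhoA, roughly 5% of the total, purifies with nuclei from our resting HEK293 cells, and that it is worth following up.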